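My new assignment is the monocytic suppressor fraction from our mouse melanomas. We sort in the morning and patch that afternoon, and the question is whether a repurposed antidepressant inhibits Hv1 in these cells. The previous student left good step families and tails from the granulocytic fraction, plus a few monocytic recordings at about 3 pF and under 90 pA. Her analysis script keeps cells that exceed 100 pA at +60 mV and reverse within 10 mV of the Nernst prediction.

Those filters would probably throw out nearly all my genuine recordings. The monocytic currents are too small for the amplitude cutoff, and leftover leak biases their tails toward reversing at zero. Repeated long steps also seem hard on these cells, though I should check that myself.

My replacement is a two-second ramp, −60 to +150 mV, from a −80 mV hold every 12 seconds, in strongly buffered impermeant solutions at pH 6.2 inside and 7.4 outside. The script must fit the linear, subthreshold −60 to −30 mV region separately for every sweep, subtract that line everywhere, and average three stable values near +145 mV.

I'll keep steady cells with current well beyond subtraction error that declines reversibly through bath pH 6.4, 6.2 and 5.7. The drug result will be the plateau fraction of baseline at pH 7.4, compared with vehicle over the same interval. A closing application of 200 µM ClGBI should take away about 75%.

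Reversal and internal pH checks belong in the granulocytic cells, as indirect support. Apparent block could still reflect slower gating.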